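Anyone imaging a fluorescent tumour marker would expect the background to fall toward longer wavelengths, as tissue's own glow does. Lamp leakage can make it climb, however, and software that permits only a fall diverts that light into the residuals and the marker estimate.

Food scientists meet similar trouble when they fit a fat's NMR signal with one curve per phase. An absent crystal form appears in the results, probably because its curve mops up what another cannot describe. In both fields, a rigid choice in one place seems to falsify a number elsewhere.

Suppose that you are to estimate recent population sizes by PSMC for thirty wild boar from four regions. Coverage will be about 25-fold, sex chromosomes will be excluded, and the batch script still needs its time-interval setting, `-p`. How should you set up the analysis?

Your rigid choice is which periods share a size, and the vulnerable number is a recent size, which can swell into an apparent boom and crash. Merging probably conceals real change from the fit. Extra flexibility carries its own risk here, though: splitting the first interval can put a spike into a clean curve, probably because each parameter rests on fewer events. Genomes of one species respond differently, so decide individually.

1. Run each boar with `4+25*2+4+6`, `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`, holding other settings constant. Never omit the unsplit run.
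2. Overlay the curves and score recent spikes by dividing an interval's size by that of its higher neighbour. No cutoff is validated.
3. Mark any period with a spike under all three as unresolved.
4. Keep and report each genome's least spiky pattern, leaving rises that span several intervals unpenalized.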